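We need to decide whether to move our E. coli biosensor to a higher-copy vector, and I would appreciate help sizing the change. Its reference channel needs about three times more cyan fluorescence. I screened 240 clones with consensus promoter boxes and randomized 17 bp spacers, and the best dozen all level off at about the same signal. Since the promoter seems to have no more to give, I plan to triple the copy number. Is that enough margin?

Every reading in a colony screen comes from a construct that its host could tolerate. With near-optimal promoters, those can be a minority, so your plateau may mark what cells survive. If so, adding copies could cost you the clones or favor weakened promoters.

Settle this before changing vectors. Make replicate assemblies of your library, a low-activity version with 15 bp spacers, and a promoterless version, keeping DNA amounts and competent cells identical. Estimate survival as library colonies over control colonies. Then read several dozen inserts from each, looking for motifs more frequent than in the promoterless set and than chance predicts (1/4^k for k fixed bases). Such motifs may be damping transcription.

If counts and sequences agree with the controls, pilot the new vector. If yield falls beyond replicate variation or composition is skewed, treat the plateau as a lower bound on promoter strength and do not extrapolate from it. Rebuilding with weaker translation, alongside your recloned best promoter, can reveal protein burden, but an unmoved plateau clears nothing. This behavior is documented in just one system, so repeat the controls in any new backbone.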